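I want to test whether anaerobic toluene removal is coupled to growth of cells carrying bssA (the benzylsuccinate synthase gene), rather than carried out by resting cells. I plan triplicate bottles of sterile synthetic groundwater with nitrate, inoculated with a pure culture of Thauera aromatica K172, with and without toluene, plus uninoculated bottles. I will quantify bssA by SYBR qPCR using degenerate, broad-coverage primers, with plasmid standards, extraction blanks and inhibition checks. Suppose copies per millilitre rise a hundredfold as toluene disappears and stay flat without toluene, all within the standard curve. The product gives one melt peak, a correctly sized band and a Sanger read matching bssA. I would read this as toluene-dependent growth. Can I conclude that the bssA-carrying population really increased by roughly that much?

I need a hundredfold rise in signal to mean roughly a hundredfold rise in cells. Degenerate primers are my first concern, because they amplify different bssA variants unequally. In a community, a shift between variants could distort the increase. Here I have one strain, with the same primer sites throughout, so a constant mismatch penalty may bias absolute counts against the plasmid but cancels in the ratio.

A difference in amplification efficiency would not cancel completely. Still, a hundredfold change is only about seven cycles. If the standard ran at 90% efficiency and the samples at 80%, the true change would be about seventyfold, which leaves my reading intact.

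Could SYBR be reporting something else? The single melt peak, correct band and matching sequence together address that. Blanks cover contamination, inhibition checks cover a suppressed starting value, and all measurements lie within the curve.

Next is whether copies track cells. Growing cells can carry more chromosome copies than resting ones, perhaps shifting the ratio by a factor of two or so, but ordinary replication cannot supply a hundredfold increase without multiplication. Inducing bssA expression raises RNA, which this DNA assay does not count. DNA from dead cells could persist, but that much new DNA would first have to be made through growth. Nor would I expect extraction recovery from one Gram-negative strain in a defined liquid to change by anything approaching two orders of magnitude.

Finally, growth on carried-over carbon or reserves should also appear without toluene, and those bottles stay flat. The uninoculated bottles account for abiotic toluene loss.

With those results, I would conclude that the bssA-carrying population grew in a toluene-dependent manner by roughly two orders of magnitude, as measured by gene copies. I'll run the experiment as planned.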